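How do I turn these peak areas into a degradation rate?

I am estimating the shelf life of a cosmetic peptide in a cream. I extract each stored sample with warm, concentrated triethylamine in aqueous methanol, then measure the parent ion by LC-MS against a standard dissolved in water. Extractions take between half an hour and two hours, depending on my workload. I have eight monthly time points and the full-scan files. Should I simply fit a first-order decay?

Best answer: Before fitting, check those files at the parent m/z plus 26.016 divided by the charge. Triethylamine of any age may contain acetaldehyde, which caps peptide N-termini. Your standard escapes this, so losses during extraction could masquerade as degradation and vary with extraction time. Their size is hard to predict from the sparse evidence. Re-extract retained cream with and without pretreating the extractant: add n-propylamine at 7–9 mol% of the triethylamine and leave it for 20 minutes at room temperature. If that removes a +26 peak, remeasure the series with pretreated extractant, then fit.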